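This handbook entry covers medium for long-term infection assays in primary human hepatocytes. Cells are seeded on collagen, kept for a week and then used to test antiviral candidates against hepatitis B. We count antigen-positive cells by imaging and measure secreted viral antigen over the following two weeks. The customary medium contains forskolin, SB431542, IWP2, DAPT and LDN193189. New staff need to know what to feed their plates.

Infection readouts depend on how well a medium suits the particular pathogen. This cocktail suits P. falciparum schizonts poorly, so malaria assays call for choosing additives singly. These plates receive hepatitis B, which it supports, and the customary recipe stands.

1. Use all five compounds, because they preserve the differentiated state that this assay needs.

2. Keep the feeding schedule and solvent identical across wells, so that differences reflect the antiviral.

3. Include uninfected, vehicle and reference-inhibitor wells, and count host nuclei, to distinguish antiviral activity from background and cell loss.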